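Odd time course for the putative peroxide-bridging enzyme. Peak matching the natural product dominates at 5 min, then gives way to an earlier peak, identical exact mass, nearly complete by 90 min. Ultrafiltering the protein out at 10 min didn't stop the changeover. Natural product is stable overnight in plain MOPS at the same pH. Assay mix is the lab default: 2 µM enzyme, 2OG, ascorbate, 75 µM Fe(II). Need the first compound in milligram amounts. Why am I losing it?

Free Fe(II) is most likely rearranging your endoperoxide, since 75 µM is far more than 2 µM enzyme can bind. It cleaves the peroxide bond, and the resulting radicals can give isomers such as hydroxy ketones, hemiacetals or diepoxides, while ascorbate keeps the iron reduced. Both pass through an ultrafilter, which explains why removing protein didn't help and why plain MOPS is harmless.

To confirm, incubate the natural product for 90 minutes without enzyme in buffer plus iron, ascorbate, both, or the full mix. Iron should generate the earlier peak, probably faster with ascorbate. Check by coinjection and MS/MS that your 5 minute peak really is the natural product, since an unstable isomer could coelute.

For preparation, first try adding no iron, because enzyme purified without chelators may retain enough for catalysis. If it's inactive, titrate Fe(II) up to about one equivalent per enzyme, or preload the protein and desalt it. Choose the level by endoperoxide yield rather than substrate consumption. Raise the enzyme to 10 to 20 µM so the reaction finishes quickly, and titrate ascorbate down, remembering that turnover may need some. Keep 2OG in excess and aerate well.

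Stop at the product maximum by extracting straight into cold ethyl acetate. Don't rely on EDTA alone, because its iron complex remains redox active. Wash with brine, concentrate without heating, purify with neutral solvents and store at −80 °C.

Pilot this at 1 mL before scaling up. If losses persist, pool several 5 minute batches and recycle the recovered substrate, which should still get you milligrams.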